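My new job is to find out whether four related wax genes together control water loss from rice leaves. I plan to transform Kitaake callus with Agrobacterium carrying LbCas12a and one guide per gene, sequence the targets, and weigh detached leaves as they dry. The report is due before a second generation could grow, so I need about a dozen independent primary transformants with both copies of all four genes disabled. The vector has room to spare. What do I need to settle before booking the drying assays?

The assay depends on my supply of quadruple knockouts, and that depends heavily on guide layout. My instinct is a compact repeat-spacer array, since Cas12a cuts out its own guides. But in stable rice lines, an array with ribozymes only at its ends can edit poorly, even behind its own strong Pol II promoter. I could end up weighing leaves that still have working wax genes.

So I'll give the guides a maize ubiquitin promoter, separate from the nuclease, and put hammerhead and HDV ribozymes around each crRNA. At four targets, that gives nearly complete biallelic editing. I need both features, because either alone falls short, though that ranking comes from a single guide set.

Labs get differing results here, so I'll also transform the compact version, with identical spacers, at the same time. I'll sequence all four sites in 30–60 independent lines of each and count those biallelic throughout.

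If the individually flanked guides clearly win, that construct supplies my drying assays. If the array ties or wins, I'll use the array.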